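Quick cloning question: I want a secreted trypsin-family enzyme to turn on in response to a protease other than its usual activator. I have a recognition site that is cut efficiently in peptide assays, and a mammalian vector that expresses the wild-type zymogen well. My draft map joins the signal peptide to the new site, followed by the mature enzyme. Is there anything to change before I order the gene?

Add trypsinogen's acidic propeptide, giving signal peptide, propeptide, new site and mature enzyme. For trypsin, keep the entire native propeptide. The new cut must expose the exact mature N-terminus.

Without that segment, expression can fall and activity after activation can be severalfold lower or undetectable, making a good site look bad. Evidence is limited to a couple of enzymes, so make both versions and compare yield and activity per milligram separately. Enterokinase can still activate this design, so avoid it for samples containing that protease.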